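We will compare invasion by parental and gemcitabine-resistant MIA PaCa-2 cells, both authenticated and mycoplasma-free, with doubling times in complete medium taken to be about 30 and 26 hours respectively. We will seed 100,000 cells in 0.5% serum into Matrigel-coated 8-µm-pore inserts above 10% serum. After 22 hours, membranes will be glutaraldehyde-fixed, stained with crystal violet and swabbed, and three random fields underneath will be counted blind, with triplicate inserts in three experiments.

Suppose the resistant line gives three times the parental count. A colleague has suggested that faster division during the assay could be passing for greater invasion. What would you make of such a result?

If I imagine this result turning out wrong despite authentication and blind counting, I have to look at what a final count cannot see, which is how each cell came to be under the membrane. It could have crossed, or been born to a cell that had, so your colleague's mechanism is real.

How much could it supply? In 22 hours, a 26-hour doubling time multiplies cells by about 1.80, and a 30-hour doubling time by about 1.66. The ratio is only 1.08. That assumes full-speed growth throughout, although the cells must recover from seeding and begin in low serum. Even if parental cells stopped dividing entirely while resistant cells carried on at full speed, I would get only 1.8-fold. To explain threefold with the parental line growing normally, the resistant line would need to double roughly every nine and a half hours, which is implausible.

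I also wonder about cells that cross and then fall off, since MIA PaCa-2 cultures include rounded, loosely attached cells, and a membrane count would miss those. But to create the whole difference, parental cells would have to lose two thirds of their invaders while resistant cells lost none. That seems unlikely over 22 hours in serum with fixation before swabbing, and a glance at the lower wells would reveal shedding on that scale.

I would therefore read the result as a real increase in the resistant line's passage through Matrigel-coated membranes. Faster division accounts for roughly 8% extra, leaving about a 2.8-fold difference, and I see no need for a division blocker to support that conclusion. The assay combines motility with matrix penetration, so uncoated inserts would be needed only if you wanted to say which of those had increased.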